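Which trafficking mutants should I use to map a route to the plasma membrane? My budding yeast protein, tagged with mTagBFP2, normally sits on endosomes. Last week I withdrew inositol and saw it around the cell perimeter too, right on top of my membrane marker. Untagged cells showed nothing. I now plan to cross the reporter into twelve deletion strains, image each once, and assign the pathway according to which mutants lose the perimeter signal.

Reproduce the movement with a GFP fusion before you set up any crosses. Many mTagBFP2 fusions turn up at the yeast plasma membrane artifactually, and they do so inconsistently from one experiment to another. In your design, any mutant imaged when that signal happened to be absent would look like a transport block. You could assemble a whole pathway for a journey the native protein never makes. Marker overlap and dark untagged cells offer no protection, since the artifact is real fluorescence at the membrane.

Keep your promoter, linker, terminus and copy number, and change only the fluorescent protein. In the wild-type background, compare blue and green versions side by side, with and without inositol, on a minimum of three days. Work out the share of cells with perimeter signal for each day.

If withdrawal consistently moves the GFP fusion too, choose your mutants and screen them with that reporter, again with independent repeats. If only mTagBFP2 reaches the perimeter, you have a probable artifact and no established route to map. The artifact's behavior during starvation is untested, so either outcome is possible.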